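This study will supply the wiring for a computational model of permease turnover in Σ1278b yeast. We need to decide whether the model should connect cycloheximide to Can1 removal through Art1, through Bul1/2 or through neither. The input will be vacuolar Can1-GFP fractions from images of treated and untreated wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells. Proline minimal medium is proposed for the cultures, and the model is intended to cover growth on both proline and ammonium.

Connections will be assigned separately for each nitrogen source, so ammonium cultures will be added. On ammonium lacking Can1 substrates, the response needs Bul1/2 and not Art1. Limited evidence points to neither being needed on proline, and a model built from that medium alone could omit a real pathway.

All cultures will express wild-type Can1-GFP. Media will exclude arginine, which induces predominantly Art1-dependent removal, as well as lysine and histidine, which may favor recognition by Art1.

For each strain and medium, the response will be the vacuolar fraction after three hours of 50 µg/mL cycloheximide minus the fraction in matched untreated cells. Each mutant will be compared with the wild type in the same medium, and media will never be pooled.

The ammonium model will run through Bul1/2 and be marked as applying without Can1 substrates. If the triple mutant is protected on proline while the wild type responds, the art1Δ and bul1Δ bul2Δ responses will determine that connection. If it still responds, we will enter an unassigned route for proline and test Rsp5 and other arrestins.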